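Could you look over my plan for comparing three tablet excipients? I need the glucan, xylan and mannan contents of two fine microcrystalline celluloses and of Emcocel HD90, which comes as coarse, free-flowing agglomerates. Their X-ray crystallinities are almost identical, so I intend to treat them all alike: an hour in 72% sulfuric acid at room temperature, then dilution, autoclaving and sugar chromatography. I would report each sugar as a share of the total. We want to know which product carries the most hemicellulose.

Give the HD90 different treatment. An hour can leave such agglomerates partly undissolved, probably because acid enters them slowly, and matching crystallinity is no protection. The missing glucose would inflate its hemicellulose share.

Ball-mill and dry it, then weigh triplicates of about 5 mg. Wet each with 50 µL of 72% (w/w) acid and swell for four hours at room temperature, mixing occasionally. Add 1.45 mL of water carefully and autoclave for one hour at 121 °C with sugar recovery standards. Centrifuge, check for a pellet and analyse the supernatant.

Report against weighed mass, since shares of total sugar conceal losses:

Polymer % = 100 × concentration × hydrolysate volume × dilution factor × anhydro factor ÷ (dry mass × fractional standard recovery).

Use 0.90 for hexoses and 0.88 for pentoses.

Support for four hours is limited, so include one-hour tubes and a fine grade as a control. More glucose with steady xylose and mannose shows that an hour was inadequate, while falling xylose means degradation. Some 6–7% may remain missing. Check lignin and extractives, and report that gap.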